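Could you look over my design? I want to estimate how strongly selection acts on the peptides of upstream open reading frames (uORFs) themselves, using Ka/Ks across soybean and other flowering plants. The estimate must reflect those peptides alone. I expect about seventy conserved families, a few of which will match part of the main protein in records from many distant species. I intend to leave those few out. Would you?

Matches like those arise when a transcript record places the uORF sequence inside the main ORF. That happens with misannotated protein fragments, but also with a real flowering-plant regulator, whose family appears fused in around a quarter of records. If you were hunting for regulators, I would have you retain conserved candidates under 0.3 fused and regard the widely fused ones as open cases.

Your estimate, though, must describe uORF peptides alone. Wherever a sequence also encodes part of the main protein, constraint on that protein could lower its Ka/Ks. This holds whether or not the uORF regulates translation, so even a positive reporter assay would not make it suitable for your analysis.

Here is the plan. Check each family against transcript and protein records, and remove those with widespread fusions, even if they fall under 0.3. For the remainder, align one separate uORF sequence per order and calculate the median pairwise Ka/Ks. In your methods, give possible constraint from the main protein as the reason for removal. Go ahead and exclude those families.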